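Organoid assays are meant to show how readily cells, such as those of newborn and adult mouse pituitaries, grow into miniature tissues. Yet the rich medium developed for adults holds newborn cells back, hiding an advantage that a leaner recipe reveals. Identical treatment favours whichever contestant it suits.

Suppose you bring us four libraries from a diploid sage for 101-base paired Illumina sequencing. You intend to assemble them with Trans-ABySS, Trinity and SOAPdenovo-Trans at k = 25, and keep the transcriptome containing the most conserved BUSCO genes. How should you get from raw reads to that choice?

Your assemblers correspond to the two ages, and read preparation to the medium. The customary gentle trim slightly benefits Trinity and Trans-ABySS but can cost SOAPdenovo-Trans about half its BUSCO recovery, probably through surviving errors or adapters. It would enter your contest handicapped. Whereas the lean medium costs adult cells nothing detectable, strict trimming costs the other assemblers a few genes, so one replacement recipe won't be best for all.

We recommend trimming to suit each assembler. Run Rcorrector first, and trim lightly for Trinity and Trans-ABySS. For SOAPdenovo-Trans, use Trimmomatic adapter clipping with SLIDINGWINDOW:4:15 and MINLEN:30, even if almost a quarter of your reads disappear. Add k = 21 and multiple-k-mer runs on that set, since these can rival or overtake Trinity, and then compare BUSCO scores.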